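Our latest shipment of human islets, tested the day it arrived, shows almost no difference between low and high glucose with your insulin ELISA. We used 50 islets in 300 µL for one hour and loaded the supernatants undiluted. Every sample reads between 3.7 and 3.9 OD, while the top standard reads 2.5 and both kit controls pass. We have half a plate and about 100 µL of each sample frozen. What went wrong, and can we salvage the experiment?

Your samples have saturated the assay, and the experiment is very likely salvageable. Readings of 3.7 to 3.9 are well above the top standard and near the reader's ceiling, which would hide any glucose response. The passing controls show that the kit worked. Don't extrapolate from these values.

Thaw the samples on ice, mix and aliquot them. Use two strips to test one low and one high glucose sample at 1:10, 1:50, 1:250 and 1:1,000 in the kit's recommended diluent, alongside a blank and a few standards. Serial dilutions starting from 10 µL will leave plenty.

Use the remaining 32 wells for a fresh standard curve, both controls and your samples at whichever dilutions landed midrange. With everything in duplicate, that fits about six samples, so run singles or get another plate if you have more. High glucose samples may need greater dilution, so multiply each result by its own factor.

If the diluted samples still show little difference and basal release is high, shipping stress is the next suspect. Culture the islets overnight, wash them well and preincubate for an hour in 2.8 mM glucose before comparing 2.8 with 16.7 mM. Ten to fifteen islets per replicate is usually enough, though those supernatants will probably still need diluting.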